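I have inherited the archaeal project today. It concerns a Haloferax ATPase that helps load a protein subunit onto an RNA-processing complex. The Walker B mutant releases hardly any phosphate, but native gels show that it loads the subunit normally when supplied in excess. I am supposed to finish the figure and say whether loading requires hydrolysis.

With enzyme in excess, each molecule may only have to act once. If the mutant cleaves one ATP and never lets the products go, I would expect exactly these data, so repeating the phosphate assay won't help. I'll give the complexes alpha-labelled ATP, keeping enzyme above nucleotide, then denature them and count all the ADP, subtracting an ATPase-free blank. I'll also compare loading in buffer, ATP and AMP-PNP. Loading with the analogue would favour binding alone, although no loading could just mean poor mimicry. My legend can currently claim only that continued cycling seems unnecessary.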